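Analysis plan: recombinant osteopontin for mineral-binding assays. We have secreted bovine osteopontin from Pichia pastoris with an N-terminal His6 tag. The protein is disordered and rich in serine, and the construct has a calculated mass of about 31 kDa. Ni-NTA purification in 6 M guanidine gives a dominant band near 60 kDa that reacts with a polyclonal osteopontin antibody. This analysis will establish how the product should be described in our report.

Reporting "full-length osteopontin" now could greatly overstate how much of the chain is present. O-mannosylation can slow a proteolytic fragment until it runs above the intact protein's calculated mass. Tagless fragments can also copurify in guanidine, probably through native histidine clusters, although that mechanism is inferred.

We will first map exposed lysines and arginines, likely glycosylated regions and histidine clusters. The deciding measurement will be Edman sequencing of every major band, including the highest, allowing for mixed starts. The number of residues from each start to the construct's end, multiplied by 110 Da, gives an approximate upper bound on polypeptide mass.

We will compare anti-His and anti-osteopontin blots, add a C-terminally tagged construct, and inspect stained gels for small fragments. Glycans will be assessed by periodic acid–Schiff staining and broad-specificity α-mannosidase with an enzyme-only lane, after removing any N-glycans with PNGase F. We will not infer length from digested bands. A purification with protease inhibitors will indicate whether cleavage precedes harvest.

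Until both ends are demonstrated, we will report "an osteopontin-reactive band of apparent mass 60 kDa, possibly truncated."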